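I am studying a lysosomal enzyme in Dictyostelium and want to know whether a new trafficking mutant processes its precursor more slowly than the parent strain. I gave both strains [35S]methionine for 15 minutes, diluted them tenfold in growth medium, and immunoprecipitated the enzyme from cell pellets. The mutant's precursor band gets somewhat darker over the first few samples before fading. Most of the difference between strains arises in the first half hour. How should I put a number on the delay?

A precursor band reflects a balance between labeled molecules being made and labeled molecules being processed. Its decline gives the processing rate only once the first of these has stopped. Your darkening band suggests that labeling may outlast dilution, which would offset early losses, leave the zero reference too low, and exaggerate the delay. This happens in certain trypanosome lines, though the evidence is slim and the cause unproven, so check it directly in your amoebae.

1. Run both strains with and without cycloheximide in the chase, harvesting at 0, 5, 10, 20 and 30 minutes. Recover enzyme from the medium as well as the pellets, and sum all its forms. A total that keeps growing reveals ongoing incorporation. A shrinking one suggests breakdown or losses during recovery.
2. Find the least drug that prevents incorporation. You can begin with 10–100 µg/mL final, but your cells may need more.
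3. If either strain's total grows without the drug, use it for both. This matters most, because unequal residual labeling could pass for a mutant phenotype. If both totals hold steady, dilution is enough.
4. Prepare the chase medium in advance at growth temperature, with the drug mixed in if needed. Add nine volumes after the pulse, mix, and ice the first aliquot immediately.
5. Sample closely at first and continue until most precursor has gone, allowing about four hours. It should now fall from the outset while its products accumulate.
6. Using three biological replicates, fit the fraction of precursor left to F(t) = exp(−kt). Give each strain's half-time, ln(2)/k, with a confidence interval, and flag any that lies beyond your last sample.

Please avoid rescuing the existing curves by calling the darkest band 100%, since processing was already happening by then. Finally, compare late decay in treated and untreated cells, as halting translation might itself change lysosomal delivery.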